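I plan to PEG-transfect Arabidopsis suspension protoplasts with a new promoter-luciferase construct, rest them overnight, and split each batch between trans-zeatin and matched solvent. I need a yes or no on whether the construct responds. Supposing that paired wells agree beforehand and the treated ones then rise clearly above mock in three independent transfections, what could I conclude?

Your construct spends hours nominally off, and leakage during such a wait can inflate a baseline. In these protoplasts, overnight background can hide most induction while native genes still respond, probably because luciferase accumulates. That is why measurements of response size use luciferin at 6 hours and hormone at 7.

To mislead you, however, the background would have to conceal the response or distort a number you need. It is shared by both sets of wells, so it pulls their ratio towards one and cannot create a rise. With the result you describe, the answer is yes. Keep your overnight schedule and report that the construct responds to cytokinin.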